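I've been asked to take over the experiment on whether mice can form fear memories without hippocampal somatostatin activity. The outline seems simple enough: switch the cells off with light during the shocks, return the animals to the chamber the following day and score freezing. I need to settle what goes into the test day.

Low freezing without light wouldn't tell me that nothing formed. Pairing this silencing with shock leaves fear that comes out when the silencing returns. Reports from different labs conflict, so I need to see what our mice do.

I'll run laser off, on, then off again, looking for a reversible increase that fluorophore-only mice and opsin mice shocked without light lack. That would establish an association, though not necessarily with the context. Natural recall could mask it in the original chamber, so I'm scheduling both that chamber and a novel one, in counterbalanced order.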